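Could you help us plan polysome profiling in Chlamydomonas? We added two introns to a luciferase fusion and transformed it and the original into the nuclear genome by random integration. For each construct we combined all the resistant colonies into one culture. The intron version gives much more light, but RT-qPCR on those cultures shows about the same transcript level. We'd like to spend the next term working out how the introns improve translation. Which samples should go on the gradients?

Most people would load those two cultures straight away, but flat mRNA in unscreened pools does not establish a translational effect. Such pools are often dominated by non-expressers, although the expressing fraction spans under 5% to about 80%. When it is low, RT-qPCR background probably swamps the transcript difference, while a sensitive luciferase assay suffers less. Settle the RNA question in expressing clones before committing the term.

1. Return to single colonies, transforming again if necessary. Put about 160 random picks per construct into 200 µL TAP in 96-well plates for three days.
2. Measure luminescence, subtract the parent strain's reading, and divide by chlorophyll fluorescence, exciting at 440 nm and reading at 680 nm. Note the fraction above background, f.
3. If positives are rare, choose the five most active per construct. Expect to need about 5/f colonies, and extend both screens equally if either falls short.
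4. Grow the chosen clones individually and recheck them, because they can lose expression fast.
5. Make DNase-treated RNA from pools with equal cell numbers. Each pool is one biological sample, so repeat with independent transformations.
6. Take transgene Cq minus reference Cq as ΔCq. Subtract the original construct's ΔCq from the intron version's, and compute 2^(−ΔΔCq).
7. Combine each construct's unpicked colonies, grow them overnight, and measure luciferase. Report this and f separately from the mRNA ratio, which describes top expressers and excludes clones making only RNA.

This caution comes from a single study and findings elsewhere are mixed, so test it. In both your old cultures and the new pools, see whether amplification is well clear of parental and no-reverse-transcriptase controls, and compare mRNA with light output.

If mRNA now rises with activity, transcript abundance explains at least part of your gain. If it stays flat while well above background, those verified clones are sensible material for gradients.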